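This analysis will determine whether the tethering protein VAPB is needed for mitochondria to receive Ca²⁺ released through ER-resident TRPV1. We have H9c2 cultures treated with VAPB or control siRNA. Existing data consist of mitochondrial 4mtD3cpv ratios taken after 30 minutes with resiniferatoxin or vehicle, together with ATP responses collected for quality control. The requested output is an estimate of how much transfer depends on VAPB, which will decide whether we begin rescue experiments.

Dependence on VAPB can be estimated only after transfer is detectable in control cells, and this requires new recordings. A slow leak opposed by SERCA may raise matrix Ca²⁺ only slightly above 0.1 µM. The 4mtD3cpv sensor (Kd about 0.6 µM) can miss this while passing the ATP check, making VAPB appear dispensable. Moreover, by 30 minutes resiniferatoxin can reduce ER–mitochondria contacts and lower matrix Ca²⁺, so the existing endpoint does not represent the early rise.

1. Both groups will receive mito-R-GECO1 (reported Kd about 0.14 µM) 48 hours before imaging. We will retain 4mtD3cpv for comparing resting levels.
2. Resiniferatoxin will be titrated against an ER sensor up to 10 µM. Its potency here is poorly defined, and the full dose may be needed. We will check that ER release is similar in both groups.
3. Cells with no prior agonist exposure will be imaged through RFP filters every 5 seconds at room temperature, in Ca²⁺-free buffer containing 1 mM EGTA. Each run will comprise a baseline, several minutes of agonist or vehicle, and 1 µM ionomycin.
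4. Each cell's response will be (F − F₀)/F₀ after background subtraction, with F₀ defined as baseline fluorescence. The responding fraction will also be reported.
5. We will subtract time-matched vehicle responses and estimate the difference between siRNA groups, with a confidence interval, across independent transfections.
6. Controls will include 100 µM ATP on separate coverslips, TRPV1 knockdown, and 10 µM 5′-iodoresiniferatoxin with and without agonist. Parallel matrix pH recordings will test for brightening caused by alkalinization.

Support for this sensor choice is limited, so we will first verify it in our control cells. If they show no rise despite confirmed ER release, the role of VAPB will be reported as unresolved. Rescue work will begin only if a verified early rise is reduced by VAPB knockdown.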